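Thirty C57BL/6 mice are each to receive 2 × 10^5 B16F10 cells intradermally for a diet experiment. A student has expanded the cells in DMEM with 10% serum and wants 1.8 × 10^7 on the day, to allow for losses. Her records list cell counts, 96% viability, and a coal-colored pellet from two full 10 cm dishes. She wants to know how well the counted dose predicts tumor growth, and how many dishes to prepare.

As a rough model, early tumor burden is N × v × f × exp(rt). Here N is the number of cells delivered, v is the viable fraction, f is the fraction of live cells that establish, r is their growth rate, and t is time.

Counting and trypan blue supply only N and v. Equal viable doses therefore give comparable tumors only if f and r also match.

Those terms depend on culture history. At 80–100% confluence, B16F10 cells darken, grow dendrites, and form tumors less well, probably through differentiation. Thus f or r can fall while v stays high.

It follows that she must control density and use color as its visible warning. She should discard her black culture, thaw again, split first at 50–60%, and passage three to five times, always below 80%. Every pellet should be gray to white.

Since 80% is about 6 × 10^6 cells per dish, she needs more than 1.8 × 10^7 / (6 × 10^6) = 3 dishes, so at least four.

Color cannot supply a value for f or r. Its support comes from one laboratory, so she should verify that over 90% of mice have tumors exceeding 2 mm on day 4.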